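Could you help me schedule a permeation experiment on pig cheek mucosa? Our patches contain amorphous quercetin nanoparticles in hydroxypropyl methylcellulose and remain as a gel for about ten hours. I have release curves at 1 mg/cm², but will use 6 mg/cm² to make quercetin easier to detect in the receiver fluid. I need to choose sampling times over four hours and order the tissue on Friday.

Before ordering tissue, compare the micrograms released per square centimetre at both loadings. Your stronger patch could supply less quercetin, making detection harder. In a persistent gel, rapidly dissolving amorphous particles may build supersaturation until drug precipitates inside. This is unconfirmed for your formulation, which is why you should check.

If released mass drops, recast in a faster-disintegrating matrix such as hydroxypropyl starch and retest. Do not spend the week on plasticizers or additives that improve lightly loaded patches. Then choose sampling times using the curve of the patch you will actually mount.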